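Antibody breadth testing exists to count the strains that an antibody can inhibit. The customary pass mark is 50% inhibition. An antibody that levels off at a third therefore scores nothing, despite real activity, and adding more won't change that.

Model selection in drug screening has a pass mark too: the modelled receptor must hold its ligand as the crystal does. Yet a rejected model can screen best, possibly because its unusual pocket fits other compounds. Both rules mistake a typical property for a necessary one.

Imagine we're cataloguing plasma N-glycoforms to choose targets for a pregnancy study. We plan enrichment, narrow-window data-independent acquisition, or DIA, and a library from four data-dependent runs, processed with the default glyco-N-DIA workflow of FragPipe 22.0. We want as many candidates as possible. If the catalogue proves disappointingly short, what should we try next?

Our candidates also face an entrance test, and more input can't rescue a class that always fails it. In place of inhibition or pose, this library exporter demands a UniMod database identifier for each glycan. Almost half of plasma identifications fall out, taking potential targets with them.

Resist adding runs or lengthening the glycan list. Bypass the library, but choose carefully: MSFragger treating DIA as data-dependent finds hardly anything, and DIA-Umpire finds about a quarter of what direct Byonic searching does. Give Byonic the same DIA files, with precursors calculated from MS1, allow two per scan, and filter each run to a 1% false discovery rate.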